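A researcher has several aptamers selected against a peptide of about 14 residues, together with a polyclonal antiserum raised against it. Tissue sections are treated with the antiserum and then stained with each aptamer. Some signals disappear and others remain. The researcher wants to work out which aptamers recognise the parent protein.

Blocking requires antibodies to obstruct the aptamer's site. Since an epitope can span seven residues, fourteen can hold two, and the antiserum may cover just one. Surviving signal could therefore come from either uncovered target or another molecule.

An uncovered site predicts that antibody-captured peptide will still bind aptamer. Using antibody-coated beads, divide aptamer copies recovered with peptide by copies recovered without. A ratio well above one, with a blocked aptamer near background, supports separate epitopes.

Target binding also predicts that excess soluble target will reduce tissue staining while sparing an unrelated aptamer's signal. Test both predictions before rejecting anything.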